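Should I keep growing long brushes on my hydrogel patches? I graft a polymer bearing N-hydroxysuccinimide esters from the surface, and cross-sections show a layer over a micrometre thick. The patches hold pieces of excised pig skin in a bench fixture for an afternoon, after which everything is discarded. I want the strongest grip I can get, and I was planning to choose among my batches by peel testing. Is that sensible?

Yes, keep the long brushes and choose by peel testing.

Thick grafts become a liability when a zwitterionic coating is meant to protect an implant from fibrosis. Growing it to micrometre scale can roughen the gel, and over weeks a living host may wall it off more heavily than an uncoated one. Your patches spend an afternoon on excised skin, which cannot build a fibrous capsule, so that reason for shortening the chains is absent.

For adhesion, length helps. Micrometre brushes with these reactive esters can give roughly ten times the adhesion energy of nanometre ones, probably because longer chains dissipate more energy when they break. Adding sacrificial initiator to make them very short would work against you.

Use freshly prepared patches, since the esters hydrolyse in water. Keep the skin preparation, pressure, contact time, strip width and peel rate constant, and attach a backing that does not stretch. For a 90° peel, divide the steady force by the strip width to get J/m². Test several strips per batch, note where they fail, and take the batch that holds best.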